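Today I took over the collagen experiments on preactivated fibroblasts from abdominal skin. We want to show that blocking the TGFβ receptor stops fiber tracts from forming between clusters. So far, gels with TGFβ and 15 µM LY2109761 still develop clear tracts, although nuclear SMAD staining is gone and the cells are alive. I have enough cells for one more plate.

The natural move is to add more inhibitor, but I should go lower. This drug can curb remodeling around 2 µM and promote it through MEK–ERK by 20 µM, without restoring SMAD or harming cells. The crossover is poorly defined, and we may already be past it.

My plate will carry 0, 0.74, 2, 5 and 15 µM, each with and without TGFβ, at equal DMSO. If tracts fade at lower doses and 15 µM alone builds more than vehicle, we have been causing them. Until I check, I cannot blame persistent activation.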